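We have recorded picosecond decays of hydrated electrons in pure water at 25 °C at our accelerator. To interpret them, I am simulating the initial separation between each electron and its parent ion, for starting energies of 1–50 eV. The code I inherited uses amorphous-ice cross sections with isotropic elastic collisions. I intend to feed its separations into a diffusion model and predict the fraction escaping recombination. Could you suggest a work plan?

Fix the elastic collisions before predicting any yields. Ice values redirect electrons too little for liquid water, chiefly below 20 eV, so you would overstate both separation and escape. Tuning a scale factor to your decays would hide the error at one energy and leave it at others.

1. Substitute liquid-microjet elastic mean free paths, with σ_el = 1/(33.4 nm⁻³ × λ_el). Retain the ice vibrational losses.
2. Sample θ from the inverted cumulative distribution of the matching (dσ/dΩ)sin θ, with uniform azimuth. Confirm that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section.
3. Test starts below 2.5 eV against photoinjection distances, varying your low-energy extrapolations.
4. Test 8–14 eV starts, then your full spectrum, against a root-mean-square separation near 7–8 nm. If your diffusion model uses a Gaussian width, that separation is √3 times the width.
5. If 5–15 eV electrons still overshoot, examine local capture through transient anions and show results both ways.

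This approach has not succeeded uniformly across labs, so let steps 3 and 4 decide whether you trust it.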